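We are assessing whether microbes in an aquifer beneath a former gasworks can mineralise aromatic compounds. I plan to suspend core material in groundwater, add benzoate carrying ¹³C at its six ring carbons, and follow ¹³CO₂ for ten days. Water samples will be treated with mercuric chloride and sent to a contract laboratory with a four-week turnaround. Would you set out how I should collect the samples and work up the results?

Build the work around two portions of every sample, one for inorganic ¹³C and one for remaining benzoate. With only a poisoned vial, you cannot separate mineralisation in your bottles from any that occurs at the contractor's premises. Experience here comes from seagrass sediment fed labelled sucrose, where subsamples sometimes show signs of continued activity despite an apparently ample mercury addition. It has not been established for your material, but you should not assume immunity.

**Collect the pairs.** At the outset and on each sampling day, remove 5 ml. Freeze 2 ml right away at −20 °C for benzoate determination by GC–MS. Inject 3 ml into a sealed, gas-tight vial containing nitrogen and 50 µl of saturated mercuric chloride. Log the addition and mixing for each vial.

**Balance the label.** Benzoate has seven carbons, but only six of yours are labelled. Using µmol per litre of sampled water, calculate:

Label available = 6 × (initial benzoate − remaining benzoate).

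Label recovered = total inorganic carbon × (measured ¹³C atom fraction − background atom fraction).

Reject any vial in which recovery exceeds availability by more than the error of the two analyses. Some faulty vials may survive this test, because benzoate carbon also enters biomass and intermediates. Such pairing has been applied to slurries, although whether it outperforms poisoning alone remains untested.

**Challenge the preservation.** Give replicate vials of live suspension water the normal poison, followed by labelled benzoate. Have half measured immediately and half after the longest wait. Store poisoned sterile water and unpoisoned suspension water with them, both labelled.

- If any stored poisoned sample is clearly richer in ¹³CO₂ than the fresh and sterile ones, preservation has failed for some reason. Review dosing and mixing, arrange a faster turnaround, and repeat.
- If the gain is confined to unpoisoned vials, continue with the same dose and the frozen portions.
- If no vial gains, redo the test with active material.

Then calculate mineralisation from the accepted vials, and identify every rejected one in your site report.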